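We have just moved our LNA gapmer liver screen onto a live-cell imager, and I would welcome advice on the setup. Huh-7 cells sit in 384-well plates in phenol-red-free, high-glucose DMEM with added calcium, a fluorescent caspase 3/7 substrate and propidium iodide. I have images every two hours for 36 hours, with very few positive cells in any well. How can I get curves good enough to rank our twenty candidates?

Image the cells for two to five days in glucose-free DMEM made up with 10 mM galactose, 10% FBS and an extra 9 mM CaCl₂. The sugar matters most. Glycolysis can keep Huh-7 cells alive through mitochondrial damage, leaving your camera little to count even when a liver-toxic gapmer has entered them. Galactose removes that protection. Your recording also ends too soon, since effects usually begin near 48 hours.

For the pilot, lay out dilutions up to about 3 µM in both sugars, with an established hepatotoxic oligo, a tolerated one and oligo-free wells. At each time point, divide the background-corrected caspase signal by that of oligo-free wells sharing the same sugar and calcium. Use propidium iodide to confirm death.

Proceed only if untreated galactose cells remain healthy under repeated imaging, and score candidates when the control curves are furthest apart. A stronger response in galactose suggests mitochondrial involvement, which you can examine with JC-1 in separate wells. Little gapmer validation exists, so compare your ranking with whatever animal results you hold.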